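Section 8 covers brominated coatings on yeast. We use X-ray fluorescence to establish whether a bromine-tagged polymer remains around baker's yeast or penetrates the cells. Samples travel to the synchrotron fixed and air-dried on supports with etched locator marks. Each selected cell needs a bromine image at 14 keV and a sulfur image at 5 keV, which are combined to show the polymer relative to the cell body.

Most people would outline the cell and then look for the polymer. However, 5 keV exposure can shrink even fixed, dried cells, drawing an external coating inside the outline already recorded.

1. Photograph the targets and set focus and dwell on expendable yeast, so that the targets start undamaged.
2. **Acquire bromine for the whole batch first**, because this records the polymer before low-energy exposure can move it. Keep full spectra, since native elements may make a sulfur scan unnecessary.
3. **Leave sulfur until the end.** Keep the dwell as short as a clear outline allows, because this scan can distort its own image.
4. Repeat the photographs to reveal size changes, and inspect the slow scan axis for distortion.
5. Fit the spectra, align the locator marks, and compare sulfur with first-scan zinc, because the marks correct only drift. If the edges disagree by over a beam width or so, cut the dose or use the zinc or original photographic outline.
6. Map one spare twice on each visit, because the effect is unquantified and laboratories' experiences differ.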